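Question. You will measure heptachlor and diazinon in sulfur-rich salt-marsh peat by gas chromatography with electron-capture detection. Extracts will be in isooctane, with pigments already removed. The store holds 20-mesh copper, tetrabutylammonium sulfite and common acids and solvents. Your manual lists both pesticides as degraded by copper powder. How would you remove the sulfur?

Model answer. Pigments fouling the inlet would be the usual concern, but they will already be gone. What matters is that the warning describes one form of a material and we hold another. Borrowed expectations lean toward their source: gene editors underestimate editing far from a DNA cut in one malaria parasite, probably because their experience comes from organisms with another repair route. Powder exposes more metal than granules, so it probably overpredicts our losses, and we could reject a simple cleanup needlessly.

Coarse, activated, rinsed granules return roughly 80–90% of these pesticides from solvent, and are at least as gentle overall as sulfite. Activate the copper with concentrated hydrochloric acid, then rinse three times each with water, methanol and dichloromethane. Add portions until fresh metal stays bright, and refrigerate overnight. Peat may behave differently, so confirm sulfur removal and recovery in triplicate spiked extracts, subtracting native residues.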